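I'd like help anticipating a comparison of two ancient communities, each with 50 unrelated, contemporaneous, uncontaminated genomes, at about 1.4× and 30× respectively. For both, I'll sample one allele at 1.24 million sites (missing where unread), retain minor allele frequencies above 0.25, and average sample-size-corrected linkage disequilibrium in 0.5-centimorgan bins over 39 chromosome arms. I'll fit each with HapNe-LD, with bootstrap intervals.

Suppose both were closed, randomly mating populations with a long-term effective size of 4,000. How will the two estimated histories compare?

The main question is whether the unread sites distort linkage disequilibrium or just make it noisier. At 1.4×, Poisson coverage leaves roughly 25% of sites unread. An individual contributes to a pair of sites only when both are covered, which happens about 57% of the time, so each correlation rests on roughly 28 people, against essentially all 50 at 30×.

Smaller samples inflate raw squared correlations, but that is what the sample-size correction removes, and HapNe-LD is designed to handle missing data. Whether a site gets a read is essentially unrelated to the genotype, so the remaining individuals are a fair sample. Drawing one allele per site also weakens the correlations, but you do this in both communities and the method accounts for it. It also means that most of the extra depth at 30× goes unused.

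What remains is a loss of precision. Sampling noise in each pair's squared correlation is a little under twice as large at low coverage, but each bin averages a very large number of pairs across 39 arms. Variation from the populations' own genealogies is present at either depth. With an effective size of 4,000, both datasets should retain a usable signal.

Expect two approximately flat histories near 4,000, with overlapping bootstrap intervals. The 1.4× intervals will be somewhat wider, but there should be no systematic shift or spurious growth or decline due to coverage.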